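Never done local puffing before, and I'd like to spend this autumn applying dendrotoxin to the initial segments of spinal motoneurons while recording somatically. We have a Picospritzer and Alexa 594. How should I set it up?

Start with a patch pipette with a 1 to 2 micrometer tip, containing 1 micromolar dendrotoxin, 20 to 50 micromolar Alexa 594 and 0.1% BSA in HEPES-buffered ACSF. Filter before adding the toxin. Frozen aliquots may weaken over the autumn, so as a precaution dissolve a new vial about every four weeks. Fill the motoneuron with Alexa 488 to identify its axon, choosing superficial cells.

Position the puffer 10 to 20 micrometers from the initial segment, with bath flow carrying the plume away from the soma. Try 2 to 4 psi for 100 to 500 ms, repeating while you track rheobase and threshold. Compare at matched membrane potential, since threshold may fall only a few millivolts.

Practice with dye alone to check spread and leakage. Washout is slow, so record baseline with the puffer well away. Use vehicle and dendritic puffs as controls, and TTX to confirm targeting. If dendrotoxin does nothing, bath apply 100 nM from newly dissolved stock to check that the cell responds at all.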